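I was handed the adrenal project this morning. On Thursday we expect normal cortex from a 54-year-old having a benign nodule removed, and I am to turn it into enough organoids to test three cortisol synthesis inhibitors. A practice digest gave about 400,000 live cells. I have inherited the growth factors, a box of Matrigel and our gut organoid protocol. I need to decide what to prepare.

My first instinct is to copy the gut domes, but those work because one stem cell can make a whole organoid. Adult cortical cells have limited divisions left and need to find each other. Gel probably gets in their way. I would expect adherent growth and then the loss of most cells at the split, so I will plate them without matrix.

That means preparing low-adhesion 24-well plates with 1.6% Pluronic F-127 in PBS, left for two hours at room temperature and rinsed twice with PBS. At 30,000 cells per well, a similar digest fills thirteen wells. I will feed every three days, taking care to keep whatever floats. If cells flatten onto the plastic, I will question my coating.

I cannot count on much growth beyond passage three, so the inhibitor assay gets booked by then. Recovered cells divided by seeded cells will guide each split, and I will confirm that ACTH raises cortisol before dosing.

Support for this format is still slim. If we ever need gel, I will compare recovery after passaging using leftover cells.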